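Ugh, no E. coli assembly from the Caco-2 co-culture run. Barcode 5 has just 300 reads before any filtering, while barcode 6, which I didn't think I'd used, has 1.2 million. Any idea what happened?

Your sample is most likely in barcode 6, either because the neighbouring barcode was pipetted or because the number was recorded wrongly. A few hundred reads is normal background for an unused barcode, whereas 1.2 million is a real library, so the run is probably fine.

Take about 10,000 reads from barcode 6 and map them to human and E. coli together with minimap2. A mixture of the two fits your co-culture, even if it's mostly human. Check the sample sheet and the used wells on the barcode plate too. If other samples contained the same cells and strain, make sure they're all accounted for, because mapping won't tell them apart.

If the reads are something else, barcode 6 could be a colleague's sample or, less likely at that count, carryover on a washed flow cell. That would mean your library failed or missed the pool. Look in the unclassified reads for your E. coli, which would suggest poor barcoding, and otherwise requantify the DNA and remake the library with a fresh barcode.

If it matches, record the correction, remove the human reads and assemble barcode 6 with Flye. Count the bases mapping to E. coli first: about 200 to 250 Mb gives the 40 to 50× you want, and if you're well short, load any leftover library. If human repeats slip through and cause tangles or false plasmids, try calling 6-methyladenine from the raw signal and keeping reads with Dam methylation at GATC, which human DNA lacks. This needs an unamplified library and a Dam-positive strain.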